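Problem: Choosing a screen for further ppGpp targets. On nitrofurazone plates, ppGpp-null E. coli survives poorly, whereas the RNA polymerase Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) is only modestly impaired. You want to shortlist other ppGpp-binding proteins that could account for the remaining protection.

Postpone the screen, because Site 1 itself may explain most of that gap. This allele chiefly disrupts phosphate contacts and spares guanine recognition, so it may still bind ppGpp. Make β′ K615A I619A D622A Q623A with normal ω to disable the guanine pocket. Verify loss of binding by titrating purified elongation complexes against 0.1 µM radiolabeled ppGpp and spotting onto nitrocellulose, with wild type as the positive control. Repeat the dose series, expecting sensitivity close to that of ppGpp-null cells. Screen for other targets only to explain whatever difference remains.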